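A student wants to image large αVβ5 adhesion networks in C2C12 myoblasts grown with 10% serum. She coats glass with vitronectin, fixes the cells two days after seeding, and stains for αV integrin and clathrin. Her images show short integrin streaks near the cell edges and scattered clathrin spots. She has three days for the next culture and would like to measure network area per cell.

**Should she repeat the same preparation?**

No. Although vitronectin binds αVβ5, it first supports focal adhesions, and large networks take about ten days. She should spread neutralized collagen I very thinly on cold coverslips, polymerize it into fibrils for 30 minutes at 37 °C, and seed onto the wet coating. Networks form on this surface within one to three days. The timing evidence is qualitative, so she should check both coatings at 24, 48 and 72 hours.

**How will she recognize a network?**

She should look for interconnected structures that contain integrin and stonin1 but lack paxillin and vinculin. Her αV stain is insufficient alone because it also labels focal adhesions, whereas stonin1 is selective for non-canonical adhesions.

**Can the clathrin channel supply the outline?**

It cannot, because most of a network lacks clathrin, and she would capture only the plaques scattered within it. She should measure network area from integrin and stonin1. She can then report coverage separately, dividing the clathrin-positive area inside that outline by the whole network area.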